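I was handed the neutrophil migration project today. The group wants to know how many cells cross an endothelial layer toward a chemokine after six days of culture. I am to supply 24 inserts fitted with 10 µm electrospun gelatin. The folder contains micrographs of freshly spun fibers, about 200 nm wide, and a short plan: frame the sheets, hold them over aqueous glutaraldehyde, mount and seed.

What catches my eye is the word "aqueous," together with images taken only before crosslinking. Such thin gelatin can fuse in damp vapor, and then my migration counts could reflect sealed pores. A frame only helps me handle it, and diluting the glutaraldehyde would cost me the six days.

I'll lay down about 175 µm of polyvinylpyrrolidone (PVP) fibers and spin the gelatin onto those. Both go into a closed chamber in the hood, over 25% solution for 90 minutes. My instinct says softening PVP would clog everything, but it appears to draw off the moisture, turning into a film below while the gelatin stays as slender as it was spun. I can clamp that brittle film dry and dissolve it in place. Four hours in 2 M glycine, two saline washes and a soak in medium follow.

I don't know how much protection this buys, so I'll include bare gelatin and measure about 100 fibers before and after exposure. I'll also check that neutrophils cross unseeded inserts before making all 24.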